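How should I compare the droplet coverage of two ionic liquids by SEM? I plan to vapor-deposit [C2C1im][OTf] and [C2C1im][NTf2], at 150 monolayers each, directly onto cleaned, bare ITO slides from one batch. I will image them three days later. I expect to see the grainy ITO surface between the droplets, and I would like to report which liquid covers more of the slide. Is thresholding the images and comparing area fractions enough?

Best answer: Yes, that suits your samples.

Visible ITO would be a concern if you had first coated the slides with evaporated carbon. Such coatings can open or detach after an imidazolium liquid is deposited, so droplets assumed to be on carbon may be touching the support. Your liquids go straight onto bare ITO. There is no applied coating to lose, and the grains between droplets are the surface you meant to study.

You can follow the ordinary procedure.

1. Clean all slides the same way, and keep the delay between cleaning and deposition constant, because surface contamination affects wetting.
2. Give both liquids the planned 150 monolayers at the same deposition rate and substrate temperature. Dose itself changes droplet formation, so it has to match.
3. Prepare several slides per liquid, preferably in separate runs, and store them together for the same three days.
4. Choose imaging positions in advance, spread across the dosed area. Use the same detector, accelerating voltage and magnification throughout. Keep exposures short, since the beam can alter ionic liquid droplets.
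5. Apply one thresholding rule to all images. Overlay the outlines on some of the originals to make sure that they follow droplets and do not pick up ITO grains.
6. Divide the droplet area by the total image area to get coverage. Record droplet counts and sizes as well, since many small droplets can cover the same area as a few large ones.
7. Average the fields within each slide, then compare the liquids using slides as replicates. Give the mean and spread for each liquid, along with the dose and storage time.

Go ahead with the area fractions, and report them as the coverage of each liquid on ITO.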